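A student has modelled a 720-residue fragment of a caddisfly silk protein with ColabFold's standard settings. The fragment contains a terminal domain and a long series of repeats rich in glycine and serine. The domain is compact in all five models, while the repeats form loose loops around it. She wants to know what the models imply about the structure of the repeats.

AlphaFold2 draws structural information from aligned sequences. Searches suppress compositionally biased matches to limit false hits, and silk repeats are strongly biased. MMseqs2 can therefore leave them almost unaligned, and all five models may show coil for that shared reason.

It follows that she should count non-gap sequences at each residue. If depth collapses over the repeats, she should search the unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify, merge the hits, confirm increased depth and predict again. A recurring fold remains a hypothesis, since added hits may share only composition.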